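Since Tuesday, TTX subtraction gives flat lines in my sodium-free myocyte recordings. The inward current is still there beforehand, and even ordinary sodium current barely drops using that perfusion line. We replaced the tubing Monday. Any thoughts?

The TTX probably isn't reaching the cells through the new tubing, so you are subtracting two drug-free traces. I'd check in this order:

- Run dye from the TTX reservoir, looking for a swapped connection, pinch, airlock or misplaced outlet. Time its arrival, since longer tubing needs a longer wash-in.
- Pipette the same TTX solution straight into the bath while recording ordinary sodium current. If it blocks, refit or replace the line, and use direct addition meanwhile.
- If that fails too, check the dilution and try a fresh aliquot. Cardiac channels need about 30 µM for near-complete block.

Once sodium current blocks properly, repeat the sodium-free recording. Any surviving inward current is probably through calcium channels. Exclude the subtractions made since the tubing change.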